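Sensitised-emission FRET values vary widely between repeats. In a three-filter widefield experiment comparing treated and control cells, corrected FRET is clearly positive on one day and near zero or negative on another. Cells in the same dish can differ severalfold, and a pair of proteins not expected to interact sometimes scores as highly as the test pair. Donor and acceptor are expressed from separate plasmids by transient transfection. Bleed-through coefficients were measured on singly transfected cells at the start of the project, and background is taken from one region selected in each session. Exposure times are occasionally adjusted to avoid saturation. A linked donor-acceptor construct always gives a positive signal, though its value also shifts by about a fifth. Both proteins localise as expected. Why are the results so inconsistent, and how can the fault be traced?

The likeliest fault is applying old bleed-through coefficients after changing exposures. Altering one channel's exposure changes the coefficients, and because corrected FRET is a small difference between large signals, a modest error can reverse its sign. The linked construct's strong signal would survive this but drift, as yours does. Fix all three exposures and measure donor-only and acceptor-only cells every session.

Variable expression is next, and probably explains the spread within dishes and the high negative control. Corrected FRET scales with brightness and depends on the acceptor-to-donor ratio, while overexpression adds FRET through crowding. Normalise to donor intensity, plot against acceptor intensity, and compare test and negative pairs at matched expression. Skip bright cells rather than shortening exposures.

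Background and uneven illumination also contribute, especially in dim cells. Use local background in every image, flat-field each channel, and check autofluorescence in untransfected cells with and without treatment. Some drugs fluoresce and can persist through washing and fixation, so look for extra signal in and between those treated cells before subtracting background.

To trace it, run fresh single-label cells through your existing analysis. They should give zero. An error that grows with brightness implicates the coefficients, a constant offset implicates background, and dependence on position implicates illumination. Rescaling old background-subtracted images to the original exposures may rescue some data.

If the controls stabilise but the test pair still matches the negative, try donor FLIM or move the tags.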